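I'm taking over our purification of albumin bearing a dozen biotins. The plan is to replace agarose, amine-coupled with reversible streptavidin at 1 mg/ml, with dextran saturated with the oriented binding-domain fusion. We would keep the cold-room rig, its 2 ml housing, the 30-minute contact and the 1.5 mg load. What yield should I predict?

We're improving each binding unit while holding the container constant. That raises the total only if enough units still fit, and a bulky attachment probably uses surface that could otherwise carry more.

For these resins, orientation lifts albumins per tetramer from about 1 to 1.5, but tetramers fall from about 15 to 5 nmol/ml. I should predict a drop. The new bed will fill at around 1 mg, sending a third of our load to waste, and I could easily blame poor elution.

With the housing fixed, the number to compare is density multiplied by targets per ligand, and amine coupling wins about twofold. I'll recommend keeping the agarose, whose 2 mg capacity covers our load. If we must switch, I'll cap loads at 0.8 mg, after overloading one column and measuring flow-through, washes and eluate to confirm both binding and recovery.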